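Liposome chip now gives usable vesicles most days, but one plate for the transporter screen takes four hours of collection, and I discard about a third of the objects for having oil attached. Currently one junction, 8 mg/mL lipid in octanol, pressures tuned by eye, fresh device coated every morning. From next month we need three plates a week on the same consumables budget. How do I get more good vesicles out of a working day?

I'd first tune the existing junction and find your losses. Even 100 objects per second gives 1.4 million in four hours, so downtime or recovery may be limiting you. Eliminating the oily fraction alone would cut collection to about 2 hours 40 minutes.

1. Count vesicles at the junction, outlet and plate for one run. If the numbers drop sharply, shorten the tubing, use wide-bore tips and block surfaces with BSA.
2. Spend one session mapping pressures on camera. Lower the octanol pressure for thinner shells, then raise the outer and inner pressures while production stays stable. Record these as your daily starting point.
3. Give the oil time to detach. With sucrose inside and osmotically matched glucose outside, stand the collection for 30 to 60 minutes and draw from the bottom, since oily objects tend to rise.
4. Coat and bake devices in one weekly batch, store them dry, and compare one with a fresh chip before switching.
5. Load only as many vesicles per well as the analysis needs, using smaller wells if possible.

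Keep the lipid at 8 mg/mL while tuning, and save money by loading smaller volumes. If oil still clings, try 2,000 × g for one minute to pull it off, slower flow (about 1 mm/s) in a channel slightly shallower than the droplets, or more lipid or negative charge. These may not help in every setup, especially with salt present, so count intact, oil-free vesicles in a small batch first. Check transporter activity and leakage after any change.

If collection still exceeds two hours, run a second chip with independent pressure control. Junctions sharing a supply are harder to keep stable by next month.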